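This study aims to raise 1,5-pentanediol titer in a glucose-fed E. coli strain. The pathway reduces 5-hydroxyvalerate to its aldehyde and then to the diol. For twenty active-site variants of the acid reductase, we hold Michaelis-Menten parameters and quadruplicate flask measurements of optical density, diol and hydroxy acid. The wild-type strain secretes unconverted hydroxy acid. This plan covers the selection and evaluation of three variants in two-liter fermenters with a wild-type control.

**Rationale.** Secreted acid does not establish that the reductase is too slow. Surplus aldehyde can impair the cells or be reoxidized, producing the same symptom, and its cost may emerge only at fermenter flux. Candidates will therefore span activity levels.

**Eligibility.** Variants will be excluded only for abnormal growth or diol titers clearly below wild type relative to replicate error. Acid concentration will not enter the decision.

**Allocation.** We will compute v = kcat × S/(Km + S) at low, middle and high plausible substrate concentrations, normalizing both v and kcat/Km to wild type. The slowest eligible variant is guaranteed a fermenter, however modest its kinetics. The highest flask producer takes the second, and the third covers the largest activity range still unsampled.

**Outcomes.** Final diol titer is primary. Biomass, acid and, where measurable, aldehyde will be followed over time. Higher biomass and conversion at reduced activity will prompt a lowered-expression test for overload.

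**Confirmation.** Prior support for a slow variant's advantage is weak, so none is assumed. Replication and fed-batch testing will precede further engineering.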